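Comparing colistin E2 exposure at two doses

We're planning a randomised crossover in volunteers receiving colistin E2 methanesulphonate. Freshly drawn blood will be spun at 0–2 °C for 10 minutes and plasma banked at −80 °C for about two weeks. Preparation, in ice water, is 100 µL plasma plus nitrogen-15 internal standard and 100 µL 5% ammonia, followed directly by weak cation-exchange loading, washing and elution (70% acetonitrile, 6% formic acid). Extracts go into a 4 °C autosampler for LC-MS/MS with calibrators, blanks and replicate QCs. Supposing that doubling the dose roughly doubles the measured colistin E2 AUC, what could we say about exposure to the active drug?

The methanesulphonate is an inactive prodrug that hydrolyses to colistin E2, so the measured AUC reflects active drug only if little conversion happens after the blood is drawn. Substantial conversion would need time in warm or acidic solution, or prolonged storage. Here the blood is spun promptly near freezing, two weeks at −80 °C is short, and the ammonia step is brief and ice-cold. The anionic prodrug should largely wash through the cation exchanger before the acid is applied, leaving little to hydrolyse in the autosampler.

As a rough illustration, if the prodrug AUC were five times that of colistin E2 and 1% converted during handling, the active AUC would be inflated by about 5%. That would be most noticeable in the earliest samples, and it would be a similar proportion at both doses, barely moving their ratio. The measurements can therefore be taken as colistin E2 formed in the body.

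The crossover makes each volunteer their own control for conversion and clearance, so report the within-subject geometric mean AUC ratio with its confidence interval. A ratio near two implies that the fraction converted, divided by the clearance of colistin E2, is about the same at both doses.

You could say that total plasma exposure to active colistin E2 is approximately dose-proportional over the range tested.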